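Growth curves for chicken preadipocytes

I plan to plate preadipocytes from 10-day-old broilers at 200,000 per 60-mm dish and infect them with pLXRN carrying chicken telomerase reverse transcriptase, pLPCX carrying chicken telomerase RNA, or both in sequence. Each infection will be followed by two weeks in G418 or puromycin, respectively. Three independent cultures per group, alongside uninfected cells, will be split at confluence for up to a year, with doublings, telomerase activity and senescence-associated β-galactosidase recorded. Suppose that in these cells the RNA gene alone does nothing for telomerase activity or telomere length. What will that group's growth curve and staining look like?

If the RNA gene changes neither telomerase activity nor telomere length, these cells retain the same limit on division as uninfected cells.

Could infection or selection lift that limit anyway? Puromycin enriches for cells carrying the vector but does nothing to bypass senescence. An insertion could disturb a growth-control gene, but lasting escape generally takes several changes, and chicken cells very rarely immortalise spontaneously. With only 200,000 starting cells per dish and a non-replicating vector, escape is unlikely in one culture and much less likely in all three. Selection is more likely to cost a few doublings, because the survivors must repopulate the dish.

The RNA-only curve should therefore show a lag during selection, rise for a limited period, and then plateau at about the same cumulative doublings as the uninfected cells, or slightly fewer, well before the year ends. As growth stops, the cells will become large and flat, and most will stain blue for senescence-associated β-galactosidase, just like the ageing uninfected controls.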